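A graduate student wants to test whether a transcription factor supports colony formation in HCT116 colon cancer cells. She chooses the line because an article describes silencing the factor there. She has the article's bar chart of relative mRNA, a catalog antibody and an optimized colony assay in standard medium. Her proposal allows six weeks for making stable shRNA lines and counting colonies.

**Question 1. What does her evidence leave unestablished?**

It does not show how much target the cells contain. Relative qPCR sets even a trace signal to one, and an antibody may bind another protein. Hairpins against an unexpressed gene will probably do nothing or alter colonies through other targets.

**Question 2. How should she choose the line?**

She should download untreated or vehicle samples from several unrelated RNA-seq studies, since these were not selected for a finding about her factor. For HCT116 and alternative lines, she divides the factor's value by the protein-coding total and multiplies by a million. If HCT116 repeatedly falls below roughly one while TBP is readily detected, she should trust that agreement over the article and pick an expressing line.

**Question 3. When may the six weeks begin?**

They begin when her own stock shows clear expression by intron-spanning qPCR and a validated antibody. A Ct in the mid-thirties, or five or more cycles after TBP, is an approximate warning. Convincing expression under her assay conditions overrides the public tables.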